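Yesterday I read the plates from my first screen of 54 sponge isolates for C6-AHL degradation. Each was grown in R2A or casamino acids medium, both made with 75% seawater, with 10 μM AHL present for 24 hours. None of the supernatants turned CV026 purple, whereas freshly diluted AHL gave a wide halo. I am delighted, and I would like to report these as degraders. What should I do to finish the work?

Reporting 54 degraders now would credit the bacteria with something the media can do by themselves. Both of your seawater media can wipe out the response to 10 μM C6-AHL during a cell-free incubation. Your fresh standard shows only that the stock and reporter work, and a screen in which everything is positive suggests an artifact.

You can check by incubating AHL in each uninoculated medium for 24 hours. The mechanism has not been pinned down, so do not count on added buffer to rescue the assay. Repeat it with the cells transferred to phosphate-buffered saline (PBS).

1. Establish that AHL in PBS alone still produces a strong halo after the full incubation.
2. Regrow the isolates in their preferred media, without AHL, for about a day or until turbid.
3. Harvest 0.5 mL at 7,000 × g for 5 minutes, remove the medium completely, and give one PBS wash.
4. Resuspend in 0.5 mL of 1× PBS containing 10 μM C6-AHL (2 μg/mL).
5. Shake for up to 24 hours at 30°C and about 150 rpm, together with cell-free PBS containing or lacking AHL.
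6. Measure the final pH, which should be under 7.5 to guard against alkaline inactivation.
7. Spin again and add equal supernatant volumes to 6 mm wells in LB agar covered with 5 mL of 0.7% agar seeded 1:100 with overnight CV026.
8. Read after 24 hours at 30°C, scoring only if the incubated AHL control is unmistakably purple.

Expect a much shorter list. Retest those isolates after 15 minutes at 100°C, when continued halo loss would suggest adsorption or heat-stable activity. Then analyze ethyl acetate extracts by LC-MS and report percent loss as 100 × (1 − sample signal / incubated control signal). Isolates that drop out could still have secreted enzymes or need more salt than PBS supplies.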